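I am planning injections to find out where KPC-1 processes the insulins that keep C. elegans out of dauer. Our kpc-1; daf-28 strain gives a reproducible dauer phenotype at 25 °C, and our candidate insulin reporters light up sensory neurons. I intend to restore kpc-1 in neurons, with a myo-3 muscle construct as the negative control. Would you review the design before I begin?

Keep the muscle construct as an experimental group, and make non-transgenic siblings your negative control. A convertase can sometimes rescue far from its substrates, perhaps after release, so a working muscle line could lead you to discard a sound experiment.

Add intestine too. It normally expresses KPC-1 and may suppress dauers at least as well as neurons do. Treat that as something to test, because support is limited and other groups, using other readouts, get rescue only from select neurons. Nobody knows why.

Score all lines together. Divide each line's drop in dauer frequency by the gap between the double mutant and daf-28 alone, and measure expression before comparing tissues. Verify the promoters with a cell-bound protein such as DAF-2. If gut or muscle rescues, delete your candidate insulins to learn whether the effect depends on them.

Put your greatest effort into a conditional kpc-1 allele. Excise it from neurons, intestine and both in daf-28 animals, and back this up with single-copy rescue. Increased dauer formation after excision identifies where the enzyme is ordinarily required.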